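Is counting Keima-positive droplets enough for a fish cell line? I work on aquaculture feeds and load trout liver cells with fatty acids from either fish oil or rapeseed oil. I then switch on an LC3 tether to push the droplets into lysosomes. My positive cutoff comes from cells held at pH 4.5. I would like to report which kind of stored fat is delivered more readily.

Only if Keima catches delivered droplets reliably with both oils. Overloading lysosomes can leave them less acidic, so the better-delivered fat could score lower against your fully acidic standard. This is extrapolated from other cell lines, so check it in trout. For each oil, find lipid-stained droplets encased by tagged LAMP1 in confocal stacks. Calculate (overall positive fraction − free positive fraction)/(encased positive fraction − free positive fraction). When that denominator is tiny, just count encased droplets. Also compare surface LAMP1 and secreted triglyceride with a nonbinding tether control, since lysosomal exocytosis removes delivered fat from view.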